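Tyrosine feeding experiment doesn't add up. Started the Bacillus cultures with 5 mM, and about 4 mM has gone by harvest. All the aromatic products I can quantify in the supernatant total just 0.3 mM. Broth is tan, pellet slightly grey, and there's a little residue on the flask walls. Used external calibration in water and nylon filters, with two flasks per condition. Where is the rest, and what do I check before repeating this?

My best bet is that much of the tyrosine went into cells or was broken down to non-aromatic products, with some in pigment. Tan broth alone doesn't account for the missing 3.7 mM, which is about 0.67 g/L. Check the measurements first, though, because both the disappearance and the product total could be wrong.

- Uptake and catabolism would be invisible to your assay. Protein synthesis takes only roughly 0.1 to 0.2 mmol per gram of dry cells, so measure dry weight. A much larger loss would need catabolism or another sink.
- Tyrosine may have precipitated, since it dissolves to only about 2.5 mM in neutral water at room temperature. Look for needles in the pellet and wall residue, extract both with 0.1 to 1 M HCl, and assay the extracts. Do this first, as it's quick and could explain a lot.
- Polymer could account for the colour and residue. Extract the acid-washed solids with 0.1 M NaOH and compare absorbance at 400 nm with a culture given no tyrosine. Acid-precipitate and weigh the broth pigment for a rough upper estimate.
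- Nylon can bind phenolics, and calibration in water misses matrix effects, especially in LC-MS. Compare centrifuged, nylon-filtered and regenerated cellulose-filtered portions, spiking before and after preparation. Use matrix-matched standards if recovery falls outside about 80 to 120%.
- Products may be unstable or missing from your method. Look for unassigned peaks, and acidify cell-free samples immediately to protect homogentisate and DOPA.

For the repeat, feed 1 to 2 mM so that it stays dissolved, and use three flasks per condition. Include uninoculated medium with tyrosine and cultures without it, measure the true starting concentration, and take four or five time points. Put one at the first hint of colour, since homogentisate, if your strain makes it, may be mostly gone while the broth is still darkening. At each time point, also dilute some whole broth into acid before spinning, to capture any solid tyrosine.

If a large gap remains, feed ring-labelled carbon-13 tyrosine and follow the label into biomass, pigment and carbon dioxide.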